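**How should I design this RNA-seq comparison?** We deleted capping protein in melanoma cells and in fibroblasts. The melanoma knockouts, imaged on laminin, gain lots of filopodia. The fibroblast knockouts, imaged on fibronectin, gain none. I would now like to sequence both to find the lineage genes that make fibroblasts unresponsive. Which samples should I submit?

**Best answer:** First establish that they are unresponsive, because you changed the coating along with the cell type. Fibronectin can hide this phenotype: knockout fibroblasts accumulate stress fibers and adhesions there, yet can sprout plenty of filopodia on less adhesive surfaces. Put parental fibroblasts and at least two knockout clones on plain glass, poly-L-lysine and fibronectin, with equal serum. Compare the knockout minus parental count across surfaces, confirming outward growth by time-lapse. If an excess emerges with weaker attachment, your "unresponsive" group is mislabeled, and you should redesign the comparison before paying for sequencing.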